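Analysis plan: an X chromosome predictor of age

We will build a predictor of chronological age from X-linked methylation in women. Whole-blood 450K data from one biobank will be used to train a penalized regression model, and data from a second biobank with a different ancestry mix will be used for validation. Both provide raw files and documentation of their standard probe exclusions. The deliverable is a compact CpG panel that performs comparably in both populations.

Before training, we will map every exclusion list to the manifest and count distinct probes on each chromosome. Overall removal rates cannot show that X was screened, since some polymorphism lists, including Chen 2013, omit it. Retained variant-affected probes could make predictions depend on genotype and transfer poorly between populations. A list without X entries will be treated as lacking coverage, whatever its cross-reactive counterpart contains. We will apply one recent annotation covering X to both datasets, anticipating approximately 150–180 X exclusions at minor allele frequency above 1%, and investigate any large departure.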